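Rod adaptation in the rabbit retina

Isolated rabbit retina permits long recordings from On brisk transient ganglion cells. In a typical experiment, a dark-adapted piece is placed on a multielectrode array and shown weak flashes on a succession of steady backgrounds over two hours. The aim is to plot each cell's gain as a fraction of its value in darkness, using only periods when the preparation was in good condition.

The dark value must be obtained before the piece sees any background. Use several flash strengths, and report which one supplies the denominator. Gain is the response above preflash baseline divided by flash strength.

Refreshing this denominator between backgrounds is tempting, but macaque On parasol cells illustrate the danger. Their weak dark responses are suppressed by a nonlinearity that depends strongly on previous illumination, even when bleaching is trivial. Later dark gains can be inflated, depressing normalized values and disguising deterioration. Recovery time is poorly known, so a short dark pause guarantees nothing.

Monitor condition on a dim background instead. Present it directly after the dark series and between test levels, always with the same flashes. Let gain settle, and discard periods with sustained changes exceeding trial-to-trial uncertainty.

The macaque working level is about 0.05 isomerizations per rod per second, but it rests on limited evidence and may not suit rabbit. Choose a level where responses prove reproducible and proportional to flash strength. Trust repeated darkness only after verifying that exposure leaves dark gain unchanged while reference gain is steady.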